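A biochemist naturally assumes that an unnatural amino acid enters a protein only if the enzyme engineered to load it is supplied. Yet tobacco cell extract incorporates azido-phenylalanine without that enzyme, probably using loading enzymes of its own. Leave yours out, and the reporter protein still glows.

Now take legumes. Researchers often raise controls on a little nitrate, since root nodules still form. But even that dose lowers transcripts for the nodule's oxygen carrier, so further nitrate seems less potent than it is. In both cases, the baseline already holds some of what we thought we controlled.

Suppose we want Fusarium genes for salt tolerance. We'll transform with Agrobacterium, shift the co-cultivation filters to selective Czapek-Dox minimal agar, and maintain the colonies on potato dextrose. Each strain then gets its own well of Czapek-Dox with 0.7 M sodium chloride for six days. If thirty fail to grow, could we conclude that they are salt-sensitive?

What is our baseline? It is growth on the selection plate, amid bacteria and untransformed hyphae. Those neighbours may be a background source of nutrients, as the extract is of enzymes and the watering solution is of nitrate. That explanation is untested, but notice that our screen both adds salt and removes company. A starving mutant would be called salt-sensitive, and we would overcount tolerance genes. And whereas nitrate can be dropped from a recipe, this source has to be purified away.

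So we couldn't conclude it yet. Minimal selection can yield mutants that cannot grow on that medium alone, and a screen for failed growth gathers them up. Single-spore all thirty on rich medium and confirm that they carry no bacteria. Spot equal numbers of washed spores, apart and with a parental control, on rich agar and on antibiotic-free Czapek-Dox with and without salt. Read them after a week. Those growing well only on rich agar are candidate auxotrophs, to be confirmed with nutrients, first pooled and then singly.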